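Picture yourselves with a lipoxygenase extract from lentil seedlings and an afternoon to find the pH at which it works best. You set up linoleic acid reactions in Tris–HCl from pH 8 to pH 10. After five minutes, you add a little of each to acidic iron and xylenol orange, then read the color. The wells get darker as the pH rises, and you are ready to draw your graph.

Darker wells need not contain more product. Even with acid in great excess, this assay responds to the buffer your sample arrived in, and Tris at pH 10 can give roughly twice the signal it gives at pH 8. Nobody is sure why, and the evidence is slim, so measure it yourselves. Make standards in every buffer at every pH, and fit each linear range. Subtract the no-enzyme reading from each sample, then divide by its own curve's slope. Now compare activities. With one shared curve, you could graph an optimum your enzyme does not have.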